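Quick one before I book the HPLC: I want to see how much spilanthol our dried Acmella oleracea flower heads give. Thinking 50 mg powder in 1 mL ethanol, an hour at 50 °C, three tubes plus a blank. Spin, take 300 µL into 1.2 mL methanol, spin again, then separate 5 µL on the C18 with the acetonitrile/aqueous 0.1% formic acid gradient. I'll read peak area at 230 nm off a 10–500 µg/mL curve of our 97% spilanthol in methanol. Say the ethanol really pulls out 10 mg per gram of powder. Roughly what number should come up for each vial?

At 10 mg per gram, your 50 mg of powder releases 500 µg of spilanthol into 1 mL of ethanol, giving about 500 µg/mL. Some liquid stays in the pellet after spinning, but it has the same concentration as the supernatant, so that costs you nothing when you take a fixed aliquot. Your 300 µL carries 150 µg into a total of about 1.5 mL, a fivefold dilution.

Could any disappear along the way? Spilanthol can oxidise or isomerise with prolonged exposure to air and light, but an hour at 50 °C in capped tubes should cause little loss or evaporation. It is readily soluble in both alcohols at these levels, so it should stay in solution while the second spin removes fines and any precipitated wax.

At the detector, its conjugated diene absorbs well at 230 nm, and sample and standard are in nearly the same solvent. Related alkamides absorb there too, but spilanthol normally dominates in the flower heads and the gradient should separate most of them, so any overlap is likely to be small.

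Expect about 100 µg/mL in each sample vial, with essentially nothing in the blank. That is 0.5 µg per injection and sits comfortably within your curve. If you haven't corrected the standard for its 97% purity, the reading will be about 103 µg/mL. To get back to mg per gram of powder, divide the corrected vial reading in µg/mL by ten.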